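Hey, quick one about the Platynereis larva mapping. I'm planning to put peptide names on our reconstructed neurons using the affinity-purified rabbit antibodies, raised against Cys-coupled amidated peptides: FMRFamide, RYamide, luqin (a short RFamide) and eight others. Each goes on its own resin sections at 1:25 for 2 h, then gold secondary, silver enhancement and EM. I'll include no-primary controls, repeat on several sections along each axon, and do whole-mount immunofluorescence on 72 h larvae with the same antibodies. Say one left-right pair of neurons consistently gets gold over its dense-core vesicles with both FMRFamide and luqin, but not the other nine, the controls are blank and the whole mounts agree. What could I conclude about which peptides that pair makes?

The thing to look at is what those two antibodies recognise. Coupling a short peptide through an N-terminal cysteine presents its amidated C-terminus, which tends to dominate the response. FMRFamide and luqin both end in Arg-Phe-amide, so either antibody could bind the other peptide, or another of the RFamides that Platynereis makes. Affinity purification on the immunising peptide won't remove that activity, because antibodies against the shared ending bind the column too.

Would the cross-reaction be strong enough to matter? Quite plausibly, since peptide is highly concentrated in dense-core vesicles, 1:25 is a generous antibody concentration, and even weaker binding can give convincing silver-enhanced gold. The fact that your only two positives share an ending is just what one RFamide would produce. The negative RYamide result argues against indiscriminate binding to amidated peptides, but it doesn't show discrimination among RFamides.

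Your controls can't separate these possibilities. Omitting the primary tests the secondary and enhancement steps, while repeated sections and left-right agreement show that the labelling is reproducible. The whole mounts use the same antibodies, so they would reproduce the same cross-reaction.

You can conclude that the pair is peptidergic and very likely contains at least one RFamide-like peptide, and I'd annotate it as RFamide-immunoreactive, labelled by both antibodies. You can't yet say that it makes both FMRFamide and luqin, or either one specifically, although co-expression remains possible. To name the peptides, do in situ hybridisation for each precursor in 72 h larvae, ideally combined with immunostaining so that you can match the cells, and include other RFamide precursors if both are negative. Preabsorbing each antibody with the other peptide would also expose cross-reactivity, whereas blocking with its own peptide would not settle identity.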